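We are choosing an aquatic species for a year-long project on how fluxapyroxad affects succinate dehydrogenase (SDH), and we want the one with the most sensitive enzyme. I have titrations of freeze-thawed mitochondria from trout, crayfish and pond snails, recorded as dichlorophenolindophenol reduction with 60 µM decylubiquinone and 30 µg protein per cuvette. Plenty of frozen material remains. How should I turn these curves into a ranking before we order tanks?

Remeasure before you choose. Decylubiquinone competes with fluxapyroxad, making it look weaker. Under simple competition, IC50 = Ki × (1 + [Q]/Km), and each species may have its own Km for quinone, so even the order could be wrong. Use succinate:cytochrome c reductase, for which the quinone already in the membrane suffices.

1. Prepare 20 mM phosphate at pH 7.5 with 0.1 mM EDTA, 10 mM succinate, 0.5 mM cyanide and 3 µM rotenone. Include neither quinone nor antimycin.

2. Load similar uninhibited SDH activity for all three animals. IC50 depends on the activity present, and 30 µg of protein may supply quite different amounts.

3. Preincubate with succinate and then with fluxapyroxad, from nanomolar levels to several hundred micromolar if it stays dissolved. Keep DMSO identical, because it slows respiratory enzymes.

4. Start with 50 µM oxidized cytochrome c and record the rise at 550 nm. Subtract the rate with 20 mM malonate. Fit v/v0 = 1/(1 + ([I]/IC50)^h), where v0 is the vehicle rate and h is the slope.

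5. Titrate each species again using 20 mM glycerol-3-phosphate as the substrate. This route shares endogenous quinone and complex III but skips SDH. A much higher IC50, usually over tenfold, assigns the succinate result to SDH.

6. If that route is inhibited, assay glycerol-3-phosphate dehydrogenase alone and antimycin-sensitive decylubiquinol:cytochrome c reductase. The latter needs added quinol, so its IC50 is only indicative. If either cytochrome c control has an IC50 near the succinate value, report that both SDH and complex III may contribute.

The size of the quinone bias for SDH is uncertain. Check it by adding 80 µM decylubiquinone to partly inhibited and vehicle reactions, where percent inhibition should drop.

Rank the species whose inhibition you can assign to SDH. Where complex III is the more sensitive target, use a defined quinone titration instead. Your ranking will describe the coupled pathway under these conditions, while harm to living animals also depends on uptake and metabolism.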